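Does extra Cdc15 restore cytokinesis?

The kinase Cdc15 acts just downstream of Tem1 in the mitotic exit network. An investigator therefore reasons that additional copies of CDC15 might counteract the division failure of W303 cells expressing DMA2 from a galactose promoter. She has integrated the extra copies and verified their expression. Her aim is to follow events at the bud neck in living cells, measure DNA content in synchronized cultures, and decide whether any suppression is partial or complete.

The customary approach is to mend W303's truncated BUD4 for microscopy and treat the change as neutral, yet it can decide whether suppression looks partial or complete. With activated Tem1, septin removal and colony formation recover under both alleles, while timely division recovers only under the truncated one. The mechanism is unresolved, so the outcome for Cdc15 must be measured.

Construct the parent, the DMA2 strain, the CDC15 strain and their combination in both versions, with common septin and myosin labels. Retain the true truncation, as a null allele frees septins on its own. Assay all eight for colony growth and DNA content, supplying galactose 30 minutes ahead of G1 release and sampling into the next cycle. Record movies at two-minute intervals of the mended quartet and both truncated strains overexpressing DMA2.

For each allele, establish that the block exists, then give four verdicts: septin splitting or clearance, ring constriction, return of 1C, and growth. Suppression is complete only where all four recover in one background.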